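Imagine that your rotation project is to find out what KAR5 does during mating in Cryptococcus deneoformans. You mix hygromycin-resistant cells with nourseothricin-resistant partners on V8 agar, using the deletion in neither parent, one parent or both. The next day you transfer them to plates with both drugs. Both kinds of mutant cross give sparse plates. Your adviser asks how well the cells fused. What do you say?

To become a colony, a pair must fuse and then grow, so you have measured two probabilities multiplied together. Yes, this species makes dikaryons, but its nuclei often join early. Remove KAR5 from even one parent and expect roughly a quarter to a third as many colonies from normally fusing cells, depending on background.

So make one parent glow, wait 24 hours, and count shared signal among a hundred tube-connected pairs. Express that fraction relative to wild type as F, and colony frequency likewise as R. F answers your adviser. Given equal pairing, R/F indirectly estimates outgrowth.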